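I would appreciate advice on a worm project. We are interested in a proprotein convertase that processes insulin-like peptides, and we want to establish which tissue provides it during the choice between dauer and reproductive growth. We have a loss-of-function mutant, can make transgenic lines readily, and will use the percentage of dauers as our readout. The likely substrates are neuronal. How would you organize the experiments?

Most people would express the enzyme in neurons and, on seeing rescue, declare the site found. That conclusion is unsafe. In worms lacking DAF-28, both EGL-3 and KPC-1 rescue their respective mutants from intestine as well as neurons. EGL-3 even rescues partly when aimed at muscle, where it is normally absent.

That evidence comes from one assay and isn't established at native enzyme levels. Labs also get differing results, with full, cell-restricted rescue quite usual for other phenotypes. Your priority is to learn which pattern you have.

1. Choose conditions that expose the defect. For *egl-3* or *kpc-1*, use a *daf-28* loss-of-function background at 25°C, and confine your conclusions to it.
2. Confirm that the convertase mutation causes the phenotype by rescuing with the gene's own promoter.
3. Express the enzyme separately in the substrate-producing neurons, intestine and muscle, checking each with a co-transcribed fluorescent reporter.
4. Score two or three lines per construct against siblings lacking the transgene. Allow that any tissue might rescue.
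5. If only the substrate-producing cells work, take them as your candidate. Otherwise, describe every rescuing transgene as sufficient.
6. Try removing the native enzyme from each candidate tissue, alongside single-copy rescue. This is the first thing I would attempt, but it isn't established for this assay, and redundant sources could mask a loss.

Why would a distant tissue rescue? Secreted enzyme might cleave precursors outside cells. The enzyme might instead process other insulins locally, or the promoter might leak into neurons. None of these explanations is confirmed, and the reason for the differences between labs is also unsettled. Your tissue comparison won't decide among them, particularly as reporters can miss weak leak.

The plan stays the same under all three explanations, since rescue shows only sufficiency in each case. Build the three tissue constructs together, leave secretion out of your claims, and do the removal before naming a normal source.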